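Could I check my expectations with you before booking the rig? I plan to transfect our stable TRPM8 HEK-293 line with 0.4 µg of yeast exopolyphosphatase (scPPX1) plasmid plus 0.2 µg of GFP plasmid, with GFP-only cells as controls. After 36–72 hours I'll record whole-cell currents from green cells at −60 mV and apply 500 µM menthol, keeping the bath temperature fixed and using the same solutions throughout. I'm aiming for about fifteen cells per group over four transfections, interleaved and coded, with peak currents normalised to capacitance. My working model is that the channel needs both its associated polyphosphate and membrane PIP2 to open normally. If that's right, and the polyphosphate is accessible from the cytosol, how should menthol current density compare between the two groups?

I'll start with the plasmid and follow it through to the current. A green cell has certainly taken up GFP, but has it also received scPPX1? Plasmids mixed before transfection usually enter together, and you have twice as much scPPX1 plasmid, so most green cells should express the enzyme. A few that don't would give control-sized currents and dilute the difference, but they would have to be the majority to hide a strong effect.

Next, the enzyme is made in the cytosol, where your model places the accessible polyphosphate. It removes terminal phosphates one at a time, using cellular magnesium, and 36–72 hours gives it ample opportunity. The released orthophosphate cannot stand in for the polymer. Some enzyme may wash into the pipette after break-in, but the digestion will already have happened.

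Could it also consume PIP2? That would matter, because PIP2 loss alone suppresses TRPM8. However, scPPX1 acts on the phosphoanhydride bonds of polyphosphate chains, whereas the headgroup phosphates of PIP2 are monoesters on an inositol ring. An indirect effect would require a large, sustained fall in a lipid that the cell continually resynthesises, and I see no particular reason to expect that.

Finally, I get to the current itself. Could 500 µM menthol be strong enough to mask the loss? It might overcome a small shift in sensitivity, but it cannot replace a required cofactor, and at −60 mV there is little help from voltage. Reduced channel function should therefore carry through to the peak current per picofarad.

So, if your model is right, I expect substantially lower inward menthol current density in scPPX1 cells than in GFP-only cells, even with PIP2 intact. I would expect some residual current from incomplete digestion and variable expression, and I wouldn't put a precise percentage on the fall. The plan tests that prediction sensibly, so I would book the rig.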